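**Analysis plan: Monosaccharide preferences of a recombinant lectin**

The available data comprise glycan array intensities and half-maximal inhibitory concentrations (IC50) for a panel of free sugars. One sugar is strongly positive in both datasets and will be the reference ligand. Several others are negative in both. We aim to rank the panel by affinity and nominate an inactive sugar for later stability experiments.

Array and inhibition data share a blind spot: neither registers a separate site that buries a sugar's anomeric hydroxyl. Tethering blocks entry, and binding there displaces no reporter. Double negatives may thus match the reference in affinity, although how often is unknown.

We will therefore rank sugars by dissociation constants (Kd) from isothermal titration calorimetry of the free reference and candidates. Titrations will end severalfold above Kd, with dilution heats subtracted. Where n[protein]/Kd falls below about 1, we will fix the stoichiometry n at several plausible values and require a stable Kd.

Each IC50 and Kd will be divided by the reference value. A relative IC50 far exceeding the relative Kd will prompt retitration with saturating reference in cell and syringe, where persistent binding will indicate independent sites.

The control must have minimal occupancy, [sugar]/(Kd + [sugar]), at its highest working concentration. Flat titrations will be confirmed at another temperature. Untitrated sugars will be listed as having undetermined affinity, and binding alone will not be taken to show biological function.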